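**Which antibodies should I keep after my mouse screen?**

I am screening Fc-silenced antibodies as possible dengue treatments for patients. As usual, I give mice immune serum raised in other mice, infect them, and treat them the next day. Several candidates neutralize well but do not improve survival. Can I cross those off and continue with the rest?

You could be throwing away useful treatments. Candidates apparently must outcompete the enhancing antibodies, which differ between species, so one that fails against mouse serum can protect against human serum.

Retest in mice using sera from at least two people previously infected once with another serotype, piloting each dose. Eliminate on those results, and keep mouse serum for ranking. Across epitopes, suppressing the same serum's enhancement in K562 cells predicts protection better than neutralization does. The evidence is sparse and unconfirmed in patients, so see whether your donors agree.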